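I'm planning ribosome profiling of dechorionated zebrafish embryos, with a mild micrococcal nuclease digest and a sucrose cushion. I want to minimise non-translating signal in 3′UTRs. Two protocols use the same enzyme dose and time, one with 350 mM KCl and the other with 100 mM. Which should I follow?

Best answer: Your protocols differ in what surrounds the enzyme, and anything present in huge excess can shift reaction rates. Even Tris buffer speeds the oxidation of one protein-bound form of vitamin B12, possibly by reacting with it.

Your excess ingredient, KCl, may instead slow the nuclease, so the apparently more stringent protocol could leave more unwanted reads.

In human and fly cells, 3′UTR footprints can ride out high salt but are easily digested. Their share rises at 350 mM and falls with stronger digestion, so think of salt as tuning the digest rather than washing the ribosomes. For zebrafish this is only a suspicion, and existing reports are mixed. Begin with 100 mM, but compare both salts on one lysate at several nuclease doses, and keep the condition giving intact monosomes and the smallest 3′UTR share.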